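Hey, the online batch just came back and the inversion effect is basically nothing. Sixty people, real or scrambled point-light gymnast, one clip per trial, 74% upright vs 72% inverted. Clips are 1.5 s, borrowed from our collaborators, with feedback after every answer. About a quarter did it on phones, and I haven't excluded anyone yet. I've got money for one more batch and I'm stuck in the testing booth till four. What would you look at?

I'd look at the clips first. My bet is that real and scrambled differ in something that survives inversion, and feedback taught people to use it.

1. Check for a shortcut. Compare dot spread, speed and smoothness between real and scrambled clips, then split accuracy by trial quarter. An early inversion gap that closes suggests a learned cue. Match those properties and restrict feedback to practice.
2. Consider the gymnast. Tumbling bodies are often upside down already, so flipping may cost little. Split the results by clip, and if the effect appears for moves performed on the feet, keep only those.
3. Check for dilution. Plot individual accuracy, compute d′ per orientation, and split by device. Look again without near-chance or implausibly fast responders, judged across both orientations, and treat that as exploratory. Phones alone won't explain it, since even zero effect on them leaves under three points for everyone else.

If you get ten minutes, do the by-clip split, and ask your collaborators how they scrambled the clips and whether they ever got an inversion effect with them. Shifting whole limbs in time can leave little inversion cost, probably because the scrambled figure still looks human. If they did that, pilot desynchronising the three joints within each limb, reusing the same three offsets across limbs.

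Hold the money until the revision shows a clear gap in six to eight local volunteers, then run it on computers only, with exclusions set beforehand. If nothing turns up, switch to left-right judgements of a walker in scrambled noise. A short block of that is worth including anyway as a positive control.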